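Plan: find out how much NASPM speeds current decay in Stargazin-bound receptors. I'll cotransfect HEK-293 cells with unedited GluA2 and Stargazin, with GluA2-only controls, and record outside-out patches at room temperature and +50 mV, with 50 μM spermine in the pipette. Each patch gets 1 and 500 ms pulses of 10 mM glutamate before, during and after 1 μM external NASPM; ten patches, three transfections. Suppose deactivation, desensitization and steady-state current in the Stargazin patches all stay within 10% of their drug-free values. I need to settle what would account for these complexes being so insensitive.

The result depends on whether NASPM can occupy the pore under these conditions. Unedited GluA2 has glutamine at the Q/R site and is a suitable target. Positive voltage with internal spermine also usefully enriches for Stargazin-bound receptors, because Stargazin relieves the block that suppresses current through GluA2 alone.

One concern is that +50 mV itself alters gating or Stargazin's action. To conceal a drug effect, it would have to change the kinetics drastically. AMPA receptor gating is only modestly voltage dependent, Stargazin still modulates it at positive potentials, and each patch is its own control at the same voltage, so this is unlikely to explain the result.

The effect of voltage on the blocker is much larger. NASPM is a polycation that enters the open pore from outside, drawn in by negative potentials. At +50 mV, the field and outward ion flow oppose its entry and hasten its exit. As a rough illustration, an effective valence of one to two would weaken binding about 75-fold to several thousandfold between −60 and +50 mV, leaving little block at 1 μM. GluA2-only patches cannot settle the matter, since they face the same voltage and carry little outward current.

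The likeliest explanation is therefore the holding potential, and the result would not show that Stargazin confers resistance. NASPM should be tested at about −60 mV, where faster decay during long pulses and a smaller steady-state current are expected, although deactivation after 1 ms pulses may change little. Repeated pulses will let block develop. Stargazin association can be checked beforehand from rectification at +50 mV, or enforced with a GluA2–Stargazin tandem.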